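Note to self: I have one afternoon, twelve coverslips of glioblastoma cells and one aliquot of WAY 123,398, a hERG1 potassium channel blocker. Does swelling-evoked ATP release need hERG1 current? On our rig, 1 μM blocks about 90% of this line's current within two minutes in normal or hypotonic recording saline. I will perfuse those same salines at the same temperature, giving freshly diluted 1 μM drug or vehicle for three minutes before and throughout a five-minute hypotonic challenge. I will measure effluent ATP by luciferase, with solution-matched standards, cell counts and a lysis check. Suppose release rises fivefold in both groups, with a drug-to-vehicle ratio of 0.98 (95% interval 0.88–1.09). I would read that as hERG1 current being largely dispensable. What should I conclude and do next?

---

A null result with a blocker is informative only if the channel was blocked when it mattered. Slow onset, or loss of potency in hypotonic saline, would be the obvious ways for that to fail. Here, about 90% block within two minutes is established for this line, on this rig, in both salines. The drug is freshly diluted, the temperature is unchanged, and exposure starts three minutes early and continues throughout. Failed block is therefore an unlikely explanation.

The assay could hide a real decrease if the drug or the lower salt concentration altered luciferase output, but solution-matched standards account for that. ATP from ruptured cells could swamp regulated release, and unequal cell numbers could distort the comparison, but the lysis check and counts address both. A fivefold response also leaves ample room to see inhibition.

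Twelve coverslips might have been too few, although the supposed interval shows otherwise. Its lower limit allows about a 12% reduction in total release, or roughly 15% of the evoked portion above baseline. If release depended proportionally on hERG1 current, most of that portion would have disappeared.

The remaining tenth of the current could conceivably sustain full release. That would require a very large reserve, for which nothing here gives evidence, and the word largely already leaves room for it. A role for the channel protein independent of conduction is also untested, but the question concerns current. An off-target stimulation that almost exactly cancels a real inhibition would be too much of a coincidence to justify spending scarce coverslips on it.

The experiment should proceed as designed. Given those numbers and a clean lysis check, it is reasonable to conclude with good confidence that hERG1 current is largely dispensable for swelling-evoked ATP release in this line under these conditions. The next step is to record the ratio and interval alongside the approximately 90% block, and move on to other candidate release pathways.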